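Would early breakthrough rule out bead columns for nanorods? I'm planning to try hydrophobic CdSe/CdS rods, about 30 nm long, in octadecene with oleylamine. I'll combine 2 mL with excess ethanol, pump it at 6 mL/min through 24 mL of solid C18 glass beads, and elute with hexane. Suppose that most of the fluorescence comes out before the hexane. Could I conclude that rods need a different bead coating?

Best answer: You would be judging a surface by whether it catches a precipitate. Some collectors work indirectly, though. The surface holds a liquid, and the liquid holds the particles. Dissolve away that middle layer and even a perfectly suitable surface looks useless.

With CdSe/ZnS dots on these beads, the middle layer is the crude's oil. Ethanol diminishes it, and the precipitated dots don't stay on the glass without help. Ordinary dots are thus captured poorly under your conditions too, so breakthrough wouldn't show that shape or coating was responsible. I suspect that rods behave the same way, though that hasn't been established, and you could end up discarding good beads.

Give the column a fair trial by loading with a solvent that doesn't mix with the crude, so that the rod-bearing oil can wet the packing. Shake crude and beads in two vials, one with methanol and one with ethanol, under UV. If the solvent is the problem, methanol should light up the beads while ethanol leaves loose flocs.

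In that case, condition and load with methanol, keeping the band in the first three quarters of the bed. Measure the volume that elutes 99.5% of a dye pulse beforehand, and wash with twice that volume of methanol. Bring in ethanol only afterwards, for about half that volume, or less if rods start leaking, and then elute with hexane.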